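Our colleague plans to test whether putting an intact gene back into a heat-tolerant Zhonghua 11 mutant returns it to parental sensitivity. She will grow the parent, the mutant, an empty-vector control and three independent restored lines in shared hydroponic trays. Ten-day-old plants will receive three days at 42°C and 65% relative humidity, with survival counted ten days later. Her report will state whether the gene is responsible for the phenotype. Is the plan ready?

Yes, it is. A second humidity becomes necessary when survival in this assay is used to explain how a line tolerates heat. Shoots lose water during days at 42°C even with submerged roots, and a water-conserving mutant looks less exceptional in saturated air. A claim of general heat tolerance could then rest partly on the dryness of the chamber.

Her question is whether restoring the gene reverses the phenotype, and her lines will stand side by side in the same air. Whether the mutant survives by saving water, by protecting its cells, or by both, a return to parental survival answers that question. Saturated-air runs and leaf water measurements would add work without changing the verdict.

She should randomize positions within replicate trays, replenish the solution daily, and report the temperature and humidity as usual. The assay can go ahead at 65% alone. If the restored lines die like the parent while the empty-vector control survives like the mutant, she should conclude that disruption of this gene causes the phenotype.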